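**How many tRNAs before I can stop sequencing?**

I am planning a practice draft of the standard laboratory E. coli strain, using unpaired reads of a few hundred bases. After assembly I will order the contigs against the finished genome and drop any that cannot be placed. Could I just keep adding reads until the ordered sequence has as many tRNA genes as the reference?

**Best answer**

Don't use that stopping rule. With 400-base unpaired reads, Newbler and SynMap, K-12 drafts still lack about half their tRNA genes at 50-fold coverage, nearly all from tRNA clusters and rRNA operons at contig breaks. I'd bet the reads just can't get across the repeats.

Run the same predictor, identically configured, on the reference, all contigs and the ordered sequence, then compare locus by locus to see where yours go. If they vanish at those breaks, my first try would be keeping the unplaced contigs. Lower your target and judge depth by contig number.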